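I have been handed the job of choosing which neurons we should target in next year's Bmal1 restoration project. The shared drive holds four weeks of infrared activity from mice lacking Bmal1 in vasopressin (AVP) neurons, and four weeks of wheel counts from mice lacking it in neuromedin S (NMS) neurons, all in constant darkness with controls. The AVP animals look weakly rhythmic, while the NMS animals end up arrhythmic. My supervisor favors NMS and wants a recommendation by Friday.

The choice rests on NMS deletion being worse, but cell type and equipment change together in these files. AVP knockouts also mostly lose rhythmic running after about 10–20 days in the dark, and the two lines can look alike in home-cage activity and temperature. I cannot assume that wheels would have shown the AVP rhythm more clearly. We could spend a year pursuing a difference between assays.

First, I need both lines on the same assay at the same time in darkness. I will request four weeks on wheels with simultaneous motion or temperature recording, plus groups without wheels and controls for each.

Next, I will run chi-square periodograms on days 2–11 and 19–28 for every animal. Scoring the whole month could credit a mouse for cycles it has since lost. I will locate each loss on its actogram and tabulate the proportion rhythmic per window, after confirming that controls pass and mutants still run enough.

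Then I can interpret the pattern. Failure confined to running suggests an output problem. Failure of all measures only with wheels points to wheel access, and failure in both housings points to prolonged darkness. I cannot blame the wheels yet.

Since we hope to repair the clock, I also need evidence from the suprachiasmatic nucleus, which may still cycle in an arrhythmic mouse. I will read slice PER2::LUC cycle by cycle, keeping shell and core apart. Any conflict with behavior calls for cell-specific fiber photometry: subtract a 24-hour moving average, smooth, mark peaks halfway between rising and falling zero crossings, and measure periods from peak to peak.

On Friday I will recommend holding the decision until we have the matched comparison. The evidence is thin and other groups' findings are mixed, so I need to see how our own lines behave.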